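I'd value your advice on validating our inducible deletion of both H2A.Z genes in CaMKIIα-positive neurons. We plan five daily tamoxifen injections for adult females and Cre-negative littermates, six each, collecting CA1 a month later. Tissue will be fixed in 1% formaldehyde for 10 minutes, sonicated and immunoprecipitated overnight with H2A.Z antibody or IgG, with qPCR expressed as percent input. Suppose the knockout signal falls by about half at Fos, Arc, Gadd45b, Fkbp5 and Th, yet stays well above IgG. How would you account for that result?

Percent input would also fall if whole nucleosomes were lost, but that would require roughly halving occupancy at five differently regulated loci, including Th, which is largely silent in CA1. This is unlikely, because canonical H2A and other variants can take H2A.Z's place, and you have deleted the very genes that supply the protein being measured.

A substantial remainder is expected. CA1 contains glia, interneurons and vascular cells that keep both genes, while some targeted neurons will escape recombination or retain old histone.

I would read the halving as successful H2A.Z depletion in the targeted neurons, with the signal above IgG coming mainly from cells that never lost the genes.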